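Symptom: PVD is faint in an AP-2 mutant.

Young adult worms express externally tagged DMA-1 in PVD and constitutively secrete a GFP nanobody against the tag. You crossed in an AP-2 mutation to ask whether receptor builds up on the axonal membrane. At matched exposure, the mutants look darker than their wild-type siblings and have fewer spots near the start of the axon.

Find out which pool lights up wild-type neurons before concluding that surface DMA-1 has fallen. Nanobody enters with the receptor, and enough can survive acidity and degradation to dominate the image. Losing uptake then darkens the cell even as surface receptor rises.

Sum punctate and diffuse green separately. Bleach both pools of directly tagged DMA-1, expecting membrane receptor to recover and isolated vesicles to recover poorly. Check AP-2 and RAB-7 overlap, because surface clusters may also stay bleached. If the internal-to-surface ratio is R, a complete block causes dimming unless surface signal rises at least (1 + R)-fold.

Next, quantify total green and puncta per micron in both genotypes. Use a cytoplasmic red tag to check expression and cell body retention, and verify secretion and tag-dependent labeling. Try temperature-sensitive dynamin alongside equally heated controls, counting each region. Surviving puncta may still be endocytic, so verify the block and examine their markers. Confirm distribution with an endogenous tag.

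Internal dominance is inferred for DMA-1, so measure the effect in your strain.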